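Masking false Alu insertion calls

When calling non-reference Alu insertions in human genomes, it is unsafe to apply one small pad around annotated Alus and trust whatever remains because a random PCR sample looks clean. Candidates near 7SL RNA annotations are often false, an observation from PCR of gene-interrupting candidates without a matched comparison. A random sample can easily miss such a small class. Separately, read pairs that mimic insertion support flank reference elements, judging from inspection of alignments rather than error counts.

Filter according to the evidence type. For read pairs, mask one library fragment length around annotated elements of the same family, and require at least two supporting fragments, pooled across samples, at each of the 5′ and 3′ breakpoints. For long split reads, require one fragment across either breakpoint and omit that mask. Merge calls within 100 bp, preferring split-read coordinates, then exclude all Alu candidates within 200 bp of a 7SL annotation. These widths are workable starting values, and their cost in true insertions is unknown. PCR-test gene-interrupting candidates separately from your random sample.

In human data, both masked read-pair calls and unmasked long split-read calls give low overall Alu false discovery rates, under about 3%. The 7SL exclusion removes only a small fraction of candidates, so the bulk of a catalog stands.

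Alu derives from 7SL RNA and still resembles it, but RepeatMasker classes 7SL separately as srpRNA, so an Alu-only mask does not cover it. One possible explanation for the false calls is that 7SL reads match the Alu consensus. Another is general mismapping or chimeric reads at multicopy loci, which could leave similar errors elsewhere. The exclusion removes the calls near 7SL under either explanation. The read-pair artifact may come from the tails of the fragment length distribution. Read-pair detection depends on that distribution, whereas split reads cross the junction directly.

If your pipeline differs or false calls persist, plot unmasked candidate density against distance to 7SL and Alu annotations for each evidence type. PCR a few calls from any excess, and mask that distance if they prove false.

This experience comes from Illumina pairs and Roche/454 split reads aligned with Mosaik to NCBI36. Short split reads, modern aligners and references, and other species are untested, as is split-read accuracy specifically beside reference Alus.

By default, exclude Alu candidates within 200 bp of 7SL annotations, pad reference Alus by one fragment length for read pairs, and leave that pad off long split reads.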